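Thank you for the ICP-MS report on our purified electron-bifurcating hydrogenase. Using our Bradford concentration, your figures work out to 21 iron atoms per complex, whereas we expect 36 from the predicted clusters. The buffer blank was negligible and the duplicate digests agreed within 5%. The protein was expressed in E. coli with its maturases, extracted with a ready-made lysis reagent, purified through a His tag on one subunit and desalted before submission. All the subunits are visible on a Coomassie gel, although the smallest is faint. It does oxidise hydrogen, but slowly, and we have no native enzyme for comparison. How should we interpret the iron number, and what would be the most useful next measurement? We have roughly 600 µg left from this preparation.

Treat 21 as a provisional average, about 60% of the expected iron. Incomplete cluster loading is plausible, but the number is only as good as the Bradford concentration, so I would next get quantitative amino acid analysis on the same desalted sample. Your blank and duplicates support the iron measurement but cannot test the protein value.

There are three explanations, which may well combine:

1. Bradford may overestimate the protein, because its response differs from that of the standard. It would have to read 1.7 times too high to explain the whole gap. Send duplicate samples of about 20 µg for amino acid analysis, after checking the facility's amount and buffer requirements, and recalculate.
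2. Clusters may be missing through incomplete assembly or damage during extraction. Detergent lysis can leave a multisubunit hydrogenase purifiable but barely active, though whether it removes iron is uncertain. Whatever the corrected iron, split your next pellet between the reagent and cold sonication under argon, using nitrogen-saturated buffers with 1 mM DTT and 2 mM FMN for both. Compare activity per milligram and iron content. If both give poor enzyme, use a ΔiscR host with about 2 mM each of ferric ammonium citrate and cysteine.
3. The tagged subunit may be in excess, since the resin captures it with or without its partners. Small subunits stain weakly, so the faint band is inconclusive. Check by mass photometry or analytical size exclusion, and add a sizing step or move the tag if needed.

Even full iron would not prove that the enzyme is mature. Assuming it is an [FeFe] hydrogenase, the catalytic diiron unit contributes only two irons, so its absence could abolish activity while barely changing this result.

I would allow 50 µg for protein analysis, 100 µg for checking assembly and 100 µg for activity tests, then freeze the rest in anaerobic aliquots. Record a UV-visible spectrum first, since you can recover that sample. Assay with benzyl viologen as well, because slow bifurcation alone may reflect lost flavin, and try adding 5 to 10 µM FMN. If iron remains low, try anaerobic iron and sulfide reconstitution on one aliquot, judging success by activity because iron also binds nonspecifically.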